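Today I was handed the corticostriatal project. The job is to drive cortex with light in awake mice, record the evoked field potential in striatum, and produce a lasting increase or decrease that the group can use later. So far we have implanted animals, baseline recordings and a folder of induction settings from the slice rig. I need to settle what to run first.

I should screen several protocols in these animals before committing to any. The folder tells me what works in slices, and such settings can be effective in one awake preparation yet inert in the next.

If our target is orbitofrontal input to dorsomedial striatum, my starting bet is that theta-burst and 5 Hz will look like controls, while five minutes of 60 Hz will cut the response substantially. That bet has little evidence behind it, and labs disagree, so I need my own check.

I will probe at 0.2 Hz for half an hour before and after induction. Other mice will get only the probes on the same schedule, to reveal drift. Using electrodes with clear baseline responses, I will convert peak-to-peak amplitudes to percent of baseline in one-minute bins and average within animals. My estimate is the induced group's change minus the controls' change, with its confidence interval.

If nothing moves, I will confirm that the light evokes spikes and that a positive control shifts the response before calling a protocol ineffective.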